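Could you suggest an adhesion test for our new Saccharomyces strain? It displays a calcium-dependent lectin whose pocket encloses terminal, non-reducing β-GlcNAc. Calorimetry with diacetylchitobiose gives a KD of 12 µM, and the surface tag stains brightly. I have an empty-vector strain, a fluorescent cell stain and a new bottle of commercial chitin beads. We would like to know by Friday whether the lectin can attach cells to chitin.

The usual approach is to rinse the beads and add cells, but that can make a working lectin look inactive. Each long chitin chain has just one end your lectin can use, and it may be buried. Avidity helps only when a cell can reach several ends together.

Create more ends by partially digesting the beads with Trichoderma viride chitinase, keeping some untreated for comparison. As an unvalidated starting point, try 0.1–1 mg/mL at pH 6 and 25 °C for 15, 60 and 240 minutes. Wash thoroughly, since the released sugars compete.

Mix stained cells and beads 3:1 in medium containing 10 mM CaCl₂. Add 1 mL medium to 200 µL of mixture, invert and wait two minutes. Invert again, allow ten seconds of settling and remove the supernatant. Repeat the wash, then score attached/(attached + free) in about ten fields.

Run both strains on both bead preparations, choosing the mildest digestion that separates the strains and leaves beads intact. Expect heavy coating only with displaying cells on digested beads. The evidence behind this is narrow, so let that comparison decide.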